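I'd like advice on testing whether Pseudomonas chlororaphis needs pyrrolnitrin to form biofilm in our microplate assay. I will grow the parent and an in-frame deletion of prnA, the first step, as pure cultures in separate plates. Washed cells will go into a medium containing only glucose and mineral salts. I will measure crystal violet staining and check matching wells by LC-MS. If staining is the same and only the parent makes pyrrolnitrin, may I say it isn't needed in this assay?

Yes. An early deletion can mislead when the surroundings offer an intermediate that the remaining enzymes can finish, which is worth considering in soil, on a host or among other microbes. Your mutant will be alone in glucose and salts. Nothing there supplies the missing intermediate, and your chemical measurement comes from the same conditions as your phenotype.

Go ahead with the ordinary comparison. Start independent cultures of each strain at matching densities, and include uninoculated wells as blanks. Read culture density before staining, so that a growth difference isn't mistaken for a difference in attachment. Wash and stain all plates alike, and sample the LC-MS wells at the same time point, using a pyrrolnitrin standard to establish your detection limit. Report the difference in staining with its confidence interval, so that readers can see how large an effect you have excluded.

You need neither a later deletion nor a feeding experiment for this claim. If the biofilms match and the mutant lacks the compound, conclude that pyrrolnitrin is not required for biofilm formation in this medium.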